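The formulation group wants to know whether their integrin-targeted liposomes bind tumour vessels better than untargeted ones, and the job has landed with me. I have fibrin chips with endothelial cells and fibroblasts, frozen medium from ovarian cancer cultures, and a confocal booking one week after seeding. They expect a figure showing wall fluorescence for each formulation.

Wall fluorescence only tells me about binding if the liposomes can reach the wall. I'm tempted to maximise αvβ3 with plenty of cancer medium, but at half strength or above I risk warped networks that barely flow. A dark vessel could then mean either poor targeting or no delivery.

So I'll accept less receptor and plan on a third. From hour 48, each 6 mL of feed gets 2 mL of cancer medium and 4 mL of fresh medium carrying the remaining supplements at 1.5 times their usual level. That dose goes with dropping added VEGF and FGF at hour 24, which I'll do in controls as well. Keeping them suits unconditioned networks in some labs, so my preliminary run will cover both schedules, with and without cancer medium.

I can't assume a limit drawn from one colorectal line fits ovarian cells. I'll add a one-quarter group and a cell-free medium control, then choose by vessel shape and reliable flow. Every chip must pass 70 kDa dextran before it sees liposomes.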